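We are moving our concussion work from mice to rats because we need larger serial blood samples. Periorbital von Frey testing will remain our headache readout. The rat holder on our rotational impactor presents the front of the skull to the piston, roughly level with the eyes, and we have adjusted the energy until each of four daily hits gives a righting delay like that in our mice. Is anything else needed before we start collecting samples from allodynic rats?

You still need to establish that these rats become allodynic. Tuning to righting time calibrates loss of consciousness, which can occur without trigeminal sensitization. In mice, strikes over bregma can lower facial thresholds clearly, while equally hard strikes about half a centimeter forward leave them near normal, with much the same righting delay. Your holder may be putting you in that second condition.

Adjust it so that bregma sits over the piston, record the external landmarks that reproduce this position, and confirm contact with ink. Then run a pilot with three randomized arms: sham, bregma and your current position. Keep energy and hit count equal in the injured arms, and blind the tester. Calculate the bregma mean minus the frontal mean, with its confidence interval. Grimace scores and trigeminal Egr1 expression can provide supporting evidence. Choose the site from those results and size the sampling study for it.

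The mouse evidence is sparse and limited to males, and neither its distances nor its timing can be assumed for rats. Test on several days, in each sex you intend to use.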